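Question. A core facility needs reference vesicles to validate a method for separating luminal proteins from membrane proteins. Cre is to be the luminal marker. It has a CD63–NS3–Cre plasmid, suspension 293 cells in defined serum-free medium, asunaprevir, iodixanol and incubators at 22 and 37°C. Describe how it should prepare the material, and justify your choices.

Model answer. Contaminating serum vesicles are a common concern, but this medium contains none. The real difficulty is that the marker must be attached for sorting and detached for use. Such requirements tempt one to forbid cutting at first and permit it after purification. However, a reaction that works during production may not restart in the isolated product.

This cassette is a known example, although its stall is unexplained. Production under asunaprevir leaves Cre almost wholly tethered, and up to 72 hours in either incubator releases no appreciable amount. The supposed luminal marker would follow the membranes, making a sound separation method look faulty.

The facility should culture the transfected cells at 37°C without asunaprevir. Natural cleavage appears slow enough that some fusion is sorted before Cre is released. It should harvest at 48 hours and isolate at 4°C by differential centrifugation, iodixanol flotation and a PBS wash, with no maturation afterwards. A small culture given 3 µM drug identifies the uncleaved band. Only the free Cre band, roughly 60 kDa lower, should serve as the luminal marker, once it is shown to resist proteinase K unless detergent is added.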